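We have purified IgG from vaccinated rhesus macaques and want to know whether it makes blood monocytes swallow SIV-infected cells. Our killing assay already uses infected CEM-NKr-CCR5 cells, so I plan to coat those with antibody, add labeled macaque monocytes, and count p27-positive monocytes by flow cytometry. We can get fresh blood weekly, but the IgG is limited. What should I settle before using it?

**Best answer:** Settle the target first, and make it primary macaque CD4+ T cells. A killer cell only has to touch its target, whereas a monocyte has to surround it. CEM cells are bigger than monocytes, which is probably why they can give background readings even with good antibodies. You could spend your IgG on a false negative.

Isolate the T cells by negative selection, activate them, and use them three to four days after infection. Having 10–40% of live cells infected should suffice. Coat 30,000 targets with antibody for 30 minutes at 37°C, then add 90,000 labeled monocytes for three hours. Wash, stain surface CD3, fix, permeabilize, and stain p27.

Draw the p27 gate on wells without antibody. Report the percentage of p27-positive monocytes with immune IgG minus that with matched irrelevant IgG. Surface CD3 on those monocytes points to attached targets.

This advice comes from human cells and HIV, and even there laboratories disagree. Use a known active antibody to pilot dose and timing, running both target types together, before committing your samples.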